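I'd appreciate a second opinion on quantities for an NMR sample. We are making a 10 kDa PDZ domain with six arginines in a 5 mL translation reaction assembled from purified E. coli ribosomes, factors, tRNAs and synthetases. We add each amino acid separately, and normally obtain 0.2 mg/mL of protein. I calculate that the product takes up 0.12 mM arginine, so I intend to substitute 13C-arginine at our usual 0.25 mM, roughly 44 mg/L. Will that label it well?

Your reaction is built from purified components, so it has no pathway for making arginine. The arginine you add is essentially all that the ribosomes can use, and your calculation is the right one.

A dose near 44 mg/L would worry me in living, non-auxotrophic E. coli. There, incorporation is sigmoidal and generally needs 80–120 mg/L to exceed 85%, though labs disagree somewhat. That threshold gives you no reason to change this recipe.

Your product is 20 µM, and six arginines per chain consume 0.12 mM, so you have about a twofold excess. Prepare the amino acid mixture without ordinary arginine, add 1.25 µmol of the labeled compound to the 5 mL reaction, and incubate and purify as usual.

Enrichment should approach that of your stock. Confirm it once with HSQC spectra of labeled and concentrated unlabeled protein. Divide the labeled-to-reference height ratio of each arginine Cδ–Hδ peak by the mean methyl ratio, multiply by 0.011, and average. If the value is low, look for unlabeled arginine in your reagents.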